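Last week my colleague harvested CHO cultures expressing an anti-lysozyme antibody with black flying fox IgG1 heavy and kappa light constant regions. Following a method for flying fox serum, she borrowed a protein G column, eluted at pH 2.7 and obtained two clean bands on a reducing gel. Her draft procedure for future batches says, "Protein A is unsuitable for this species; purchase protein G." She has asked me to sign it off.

The batch looks fine, but that sentence should go. She never tried protein A, and the behaviour of whole serum cannot exclude it for one recombinant subclass. Black flying fox IgG1 can be purified on both resins. Her procedure should base the choice on the construct's subclass, using Fc contact residues as a guide for untested ones. Next time, she should start with protein A, elute at the milder pH 3.0 and neutralise promptly. Since comparable recovery is not guaranteed, she should check the flow-through, switching only if much intact antibody escapes below capacity.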